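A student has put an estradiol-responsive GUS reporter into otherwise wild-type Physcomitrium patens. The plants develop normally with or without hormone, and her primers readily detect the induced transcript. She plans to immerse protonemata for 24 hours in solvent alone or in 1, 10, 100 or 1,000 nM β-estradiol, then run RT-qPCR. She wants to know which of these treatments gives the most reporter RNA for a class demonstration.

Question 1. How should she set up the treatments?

Answer 1. She should run the tenfold series as planned, making sure that it includes 1,000 nM. During a day of immersion, reporter transcripts can keep climbing from 1 nM to about 1 µM, so widely spaced doses cover the useful range economically. She should divide tissue of the same age among the treatments, equalize the solvent, and repeat the series with at least three independently grown cultures. After 24 hours under the same light and temperature, she should blot and freeze every sample.

Question 2. When would this spacing be inadequate, and does that apply here?

Answer 2. It can fail when XVE/LexA supplies a missing gene in a family knockout and the aim is to order developmental processes by their need for it. Rescue can then occur wholly below 1 nM, with different forms appearing at each doubling. Such work needs close doses between 0.02 and 1 nM, a 1 µM check, and thresholds read from the plants, because RT-qPCR may not separate the low doses. Her construct, however, drives a reporter in a wild-type background. Nothing is being rescued, and she is looking only for the strongest signal. Extra doses below 1 nM would not affect her choice.

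Question 3. How should she analyse the samples and choose a dose?

Answer 3. She should extract RNA, remove genomic DNA and run RT-qPCR for GUS and a stable reference gene, including controls without reverse transcriptase. For each sample, ΔCt is the GUS Ct minus the reference Ct. Provided both primer pairs amplify with close to 100% efficiency, relative abundance is 2^(−ΔCt). She should plot this against dose on a logarithmic axis, show the solvent control separately, and pick the treatment with the highest reproducible signal. If the top two are indistinguishable, either will serve. That choice applies to her own line, since the dose for maximal expression varies between lines.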